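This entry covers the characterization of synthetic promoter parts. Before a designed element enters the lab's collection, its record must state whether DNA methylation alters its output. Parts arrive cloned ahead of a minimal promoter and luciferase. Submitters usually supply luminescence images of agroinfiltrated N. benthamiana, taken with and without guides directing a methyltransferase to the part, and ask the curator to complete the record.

A part labeled insensitive from those images alone may actually require methylation, because the leaf may have supplied it before the editor could.

1. Always run dCas9-TET1 as well, since removal can expose what addition misses. Retain active and dead methyltransferases for parts that stay unmethylated.

2. Give middle and end guides separate patches, since editing appears local.

3. Include scrambled guides, dead TET1 and dCas9 alone on the same leaf to identify binding effects. Use promoter-only and methylation-independent reporters to catch nonspecific responses.

4. Divide active TET1's targeting/scrambled ratio by dead TET1's to cancel binding, and test the logs against zero across plants. Record a reliable decrease as supported by methylation and an increase as repressed by it.

5. Bisulfite sequence scrambled and targeted samples, because host methylation has little direct support and may vary among parts. Mark nulls inconclusive unless methylation changed.

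6. For saturated parts, target dCas9-MQ1(Q147L) to an integrated reporter in S. cerevisiae, which starts unmethylated. Do not certify insensitivity from yeast, which lacks plant regulators.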